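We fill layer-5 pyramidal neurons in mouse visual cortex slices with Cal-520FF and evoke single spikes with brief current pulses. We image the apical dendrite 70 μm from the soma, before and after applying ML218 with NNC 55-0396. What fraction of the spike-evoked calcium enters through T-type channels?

Influx sums over channel types, each driven by the local voltage waveform: Ca = ΣQᵢ(V). Thus 1 − drug/control isolates one term only if block is selective and V is unchanged. Here, T-type blockers shrink the spike, so even losing a third cannot establish substantial T-type influx. Conversely, N-type block removes BK potassium channel activation, widening the spike and raising calcium.

Image voltage at that site with each blocker. If the spike shrinks, report the share as unresolved. If it widens early or calcium rises, block BK first with 1 μM iberiotoxin and calculate 1 − both/iberiotoxin. Findings vary between labs, so check your preparation.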